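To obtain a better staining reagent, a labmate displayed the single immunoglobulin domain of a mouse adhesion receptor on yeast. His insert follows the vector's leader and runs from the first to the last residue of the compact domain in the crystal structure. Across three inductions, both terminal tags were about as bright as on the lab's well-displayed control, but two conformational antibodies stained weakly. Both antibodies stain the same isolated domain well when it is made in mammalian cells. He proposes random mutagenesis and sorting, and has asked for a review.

The usual response to weak conformational staining is to blame the fold and mutagenize it, which is a mistake when the insert carries a hydrophobic segment outside the domain. A membrane-proximal stretch or a retained native signal peptide can strongly lower both tags and nearly abolish antibody binding, probably by trapping the fusion inside the cell.

His insert, however, begins and ends with the crystallized domain, so it contains neither segment. The bright tags agree that full-length protein reaches the surface. Further trimming would only cut into the fold, and his proposal should go ahead.

He should mutagenize at about three nucleotide changes per gene, stain the library with one conformational antibody and for the C-terminal tag, and collect cells with high binding relative to display. Hits should be checked with the antibody that was not used in sorting. He should also heat displaying cells for ten minutes at temperatures from about 45 to 75 °C, cool them, and confirm that binding falls. Size-exclusion chromatography will then show whether the soluble variants aggregate.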